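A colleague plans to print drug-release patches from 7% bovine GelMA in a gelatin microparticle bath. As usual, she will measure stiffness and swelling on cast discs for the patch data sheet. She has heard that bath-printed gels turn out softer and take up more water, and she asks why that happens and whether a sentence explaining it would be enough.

A data sheet based on castings could overstate stiffness more than tenfold and roughly halve the swelling. That gap is known for 10% porcine GelMA, so its size needs checking in her ink. The cause is unsettled. Trapped particles may melt and leave pores, but weaker curing, dilution or poorly fused filaments could also explain it. An explanatory sentence cannot supply the missing values. She should test washed prints beside same-batch castings matched for thickness, light exposure and rinsing, try a longer cure on some, and publish the patches' own modulus and swelling.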